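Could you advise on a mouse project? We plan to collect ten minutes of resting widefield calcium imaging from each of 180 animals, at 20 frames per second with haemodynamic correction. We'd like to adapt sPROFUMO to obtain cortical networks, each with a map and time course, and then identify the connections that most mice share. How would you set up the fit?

You'll have to tell the model how many signals exist before it estimates their relationships. Whenever such a choice leaves something out, the omitted contribution gets credited to whatever is being estimated. Feeding researchers meet this when they divide the pause after a meal by the meal's size: food still in the gut is ignored, so a snack appears remarkably filling.

For you, the neglected contribution would be separately timed activity within a broad network. It could reappear as edges that vary from mouse to mouse, hiding the shared pattern.

In large human fMRI cohorts, raising the count from about 25 to 100–150 makes connectivity sparser and much more reproducible across people, probably because those subcomponents get overlapping modes alongside the intact networks. I can only suspect the same for calcium signals in a smaller sample.

Try 25, 100 and 150, and count what survives, excluding empty maps and vessel artefacts. Classic PROFUMO can end up with only about 40, and choosing sPROFUMO may not by itself prevent losses. Then weight the data by each coarse map, reduce to five principal components, and separate these by temporal independent component analysis. If merging is the trouble, the resulting signals should match the larger fit's modes better, and that fit's connectivity should agree better across mice.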